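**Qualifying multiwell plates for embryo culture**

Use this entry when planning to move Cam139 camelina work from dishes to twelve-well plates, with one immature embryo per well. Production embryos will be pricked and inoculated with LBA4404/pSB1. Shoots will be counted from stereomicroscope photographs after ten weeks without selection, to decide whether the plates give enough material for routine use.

Most people would first test the plates without bacteria and mark the yield down for infection. In dishes, however, this line and strain give over twice as many shoots when inoculation follows pricking. Expect the shortcut to underestimate plates too, and check as follows.

1. Give replicate plates the whole production treatment. Include both pricking and inoculation, because inoculation alone adds no shoots.
2. Run pricked-only plates alongside. These show whether the gain carries over to wells, though they cannot separate bacterial effects from those of media and handling.
3. Regenerate everything with 150 mg/L Timentin and no hygromycin, so that selection does not obscure regeneration.
4. Divide ten-week shoots by starting embryos, including barren wells, to avoid inflating the yield. Trust only differences larger than the variation between plates.
5. Estimate transgenic output in separate hygromycin plates and screen each survivor, since most survivors are not transgenic.
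6. Accept or reject the format on its pricked, inoculated yield, because that is the treatment production will use.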